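A counter-screen is meant to weed out gene-silencing RNAs that merely dim an experiment's reporter. Each candidate is compared with an RNA aimed at nothing in the cell. But that reference can dim the reporter too, possibly by accidentally matching a host gene, so a candidate with the same fault appears innocent.

Pharmacologists meet something similar with S-nitrosocysteine, a short-lived nitric oxide donor. A decayed solution seems an ideal blank, yet it can nearly extinguish receptor responses in brain slices, probably through breakdown products. Beside it, real inhibition by fresh donor would be invisible. The chemistry differs, but each reference conceals an effect by producing it.

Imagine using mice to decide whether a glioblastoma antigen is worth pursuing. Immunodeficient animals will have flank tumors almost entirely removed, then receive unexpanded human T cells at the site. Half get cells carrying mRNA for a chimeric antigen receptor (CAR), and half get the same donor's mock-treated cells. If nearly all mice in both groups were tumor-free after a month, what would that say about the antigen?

Here too, the yardstick is something that could be active. When a reference achieves almost everything measurable, strong and useless treatments both tie with it. The mock cells correspond to the decayed solution, and vanished tumors to the extinguished response. A tie would therefore say little about the antigen, and abandoning it could waste a good target.

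Limited evidence puts clearance by unexpanded, CAR-free cells at about 80–100% in this setting. Nobody knows why, although sheer local numbers and recognition of the tumor as foreign are candidates. The informative primary endpoint is tumor burden on days 2–8, imaged every other day against mock cells. Consider five days of cell expansion as well, which brings control remission down to around half. The early separation is established only for two doses of expanded cells, so pilot your own regimen and fix the window before the main experiment.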